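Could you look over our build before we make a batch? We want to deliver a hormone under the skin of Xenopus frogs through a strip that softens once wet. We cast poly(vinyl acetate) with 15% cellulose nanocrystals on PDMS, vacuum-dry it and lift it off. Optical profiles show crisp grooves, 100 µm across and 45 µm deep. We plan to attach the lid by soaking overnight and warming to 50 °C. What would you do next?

Make two changes. First, leave each dry casting on its PDMS and heat-press it between PTFE sheets for one hour at 90 °C. Treat the lid likewise on its slab. Otherwise, expect only a quarter to a half of that crisp depth to survive sealing. Find the gentlest effective pressure by bonding and sectioning offcuts.

Second, redraw the channels about 50 µm wide. Pressing will not reliably stop a wet 100 µm span from collapsing after implantation. Support for the narrower width is limited, so confirm that it stays open in frogs.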